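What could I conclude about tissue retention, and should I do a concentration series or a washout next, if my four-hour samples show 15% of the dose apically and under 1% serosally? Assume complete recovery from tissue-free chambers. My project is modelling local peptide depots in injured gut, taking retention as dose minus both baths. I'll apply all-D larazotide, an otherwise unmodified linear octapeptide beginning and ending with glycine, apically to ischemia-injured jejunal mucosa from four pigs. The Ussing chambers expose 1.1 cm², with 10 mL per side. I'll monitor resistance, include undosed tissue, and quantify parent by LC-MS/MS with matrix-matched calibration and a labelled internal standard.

Subtraction would assign about 84 to 85% of the dose to the tissue. A 1.1 cm² piece of mucosa has a volume of roughly 0.1 mL, against 10 mL of apical fluid holding 15%. The implied tissue concentration is therefore several hundred times the final bath concentration, which would require remarkably strong binding for a small peptide with little net charge.

Complete tissue-free recovery rules out adsorption to the chamber and instability in buffer. Matrix-matched calibration and the labelled standard address ion suppression, undosed tissue addresses interference, and resistance tracks barrier condition. All could be satisfactory while the tissue converts the peptide into something that a parent-only assay cannot see.

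The all-D design appears to exclude that, but glycine is achiral. Larazotide is Gly-Gly-Val-Leu-Val-Gln-Pro-Gly, so its all-D form retains the same free Gly-Gly amino terminus and a free carboxy-terminal glycine. Jejunal brush border is rich in exopeptidases, and ischemic injury can release cytosolic peptidases into the bath. Neighbouring D residues may slow cleavage considerably, but they do not guarantee protection for four hours. Laboratories report mixed results on how readily such glycines are removed. Removing just one glycine would make a molecule count as retained, even if the remainder were floating in the apical fluid.

Degradation is thus a serious risk, and more plausible than so concentrated a depot, although these numbers prove neither. They would show only tissue-dependent loss of parent with little intact serosal delivery. A concentration series would not settle the matter, since both binding and enzymes saturate. An empty washout could mean either tight binding or destruction.

Neither should come next. Instead, rinse and extract the dosed mucosa at four hours under enzyme-quenching conditions and quantify intact parent, using spiked undosed tissue to establish recovery. Also examine promptly quenched bath samples for glycine-clipped fragments. If intact peptide in the tissue accounts for most of the deficit, proceed to washout to measure its persistence. If it does not, abandon retention by subtraction and model only the measured tissue content, adding a degradation term if fragments appear.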